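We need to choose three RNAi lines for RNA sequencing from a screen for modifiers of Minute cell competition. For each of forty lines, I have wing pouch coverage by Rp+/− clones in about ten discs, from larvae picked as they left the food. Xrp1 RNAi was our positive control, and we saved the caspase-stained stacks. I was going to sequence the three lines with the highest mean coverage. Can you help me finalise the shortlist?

Hold the sequencing order, because your ranking may partly reflect how many females each line contributed. Male discs carry much less Minute tissue, and with ten discs per line, chance imbalances can create apparent suppressors or hide real ones.

1. If sex was recorded, rerank each line against controls of the same sex and heat-shock batch. Otherwise treat the order as provisional, and don't infer sex from coverage.
2. Use the saved stacks, provided they reach the basal side, to score the apoptotic share of losers within 8 µm of winners and in clone centres. Border death does not detectably depend on sex, so it remains informative.
3. Retest a generous set of candidates from either readout in one sex, with matched controls in every batch. Include Xrp1 RNAi in this rule, as the gap survives that knockdown.
4. Sequence lines that reproducibly reduce border death, noting whether coverage also rises. Those that change only coverage probably affect growth.

The sex effect is known from just one laboratory, so measure it in control siblings during the retest.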